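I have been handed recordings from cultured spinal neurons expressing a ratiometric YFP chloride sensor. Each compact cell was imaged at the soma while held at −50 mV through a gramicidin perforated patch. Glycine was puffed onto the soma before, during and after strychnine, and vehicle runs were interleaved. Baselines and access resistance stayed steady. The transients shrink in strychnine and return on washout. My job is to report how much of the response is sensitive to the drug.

My first thought is whether I can compare these peaks directly. That becomes unsafe when a blocker lets the neuron depolarize, since the extra driving force pushes chloride through other routes and can mask the block or even enlarge the signal. In a freely responding cell, I would want voltage recordings and a repeat in low external chloride before explaining any increase.

These cells, though, were held at −50 mV throughout. They are compact, access was stable, and both the puff and the imaging were at the soma. Strychnine had no opportunity to shift the voltage there, and the steady baselines tell me each puff began with about the same chloride gradient. The ordinary comparison is right, and I need no extra experiments.

I will convert ratios to chloride, measure each peak from its preceding baseline, and calculate 100 × (1 − strychnine response/control response) for every cell. I will use the vehicle runs and washout to check for rundown. Then I will report the mean and its confidence interval as the strychnine-sensitive share at −50 mV.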